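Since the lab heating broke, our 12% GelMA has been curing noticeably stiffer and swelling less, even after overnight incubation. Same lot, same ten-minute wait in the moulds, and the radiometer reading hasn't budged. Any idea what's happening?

Your GelMA is most likely setting physically in the colder moulds before you illuminate it. On cooling, gelatin chains form triple helices, and curing in that state locks in the structure. That's why the extra stiffness and reduced swelling survive overnight incubation.

To confirm it, split one batch between moulds held at 37 °C, your old room temperature and the current one, then cure identically and compare the next day. The coldest should be stiffest and swell least.

To get your old gels back:

- Hold the moulds on a block at the old room temperature, probably 21 to 23 °C, through both the wait and the exposure. Curing at 37 °C is reproducible, but will probably give softer gels than you had.
- Keep the stock at 37 °C until casting, and let the moulds equilibrate on the block first, since small volumes cool very quickly.
- Record the temperature at the mould, as a few degrees matter at 12%.

Without a block, shorten the wait until the gels match your earlier values, then keep it consistent. If temperature makes no difference, make fresh GelMA and initiator solutions to rule out a concentration error. Flag anything cast since the heating failed so that it isn't pooled with earlier data.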